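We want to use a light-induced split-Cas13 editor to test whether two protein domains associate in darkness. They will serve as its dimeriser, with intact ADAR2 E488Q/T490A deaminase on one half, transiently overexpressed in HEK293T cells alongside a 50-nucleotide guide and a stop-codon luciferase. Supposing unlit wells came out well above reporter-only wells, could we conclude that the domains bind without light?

Your inference requires a plentiful component to do nothing until it is assembled. Partial disabling seldom guarantees that, since a small remaining activity multiplied over many molecules can be large. Bacteria with the supply of a surface sugar cut off still respond almost normally to a colicin that needs it, possibly because enough receptor is left.

Your separated half still carries a working deaminase, so you could report binding where none exists. Overexpressed hyperactive ADAR2 restores stop-codon reporters without a guide, even when fused to an unrelated protein. It accounts for most dark background, with the guide adding little, and E488Q/T490A raises both this leak and induced editing.

Measure the deaminase half with reporter, both with and without guide, at matched expression. Only the further rise on adding the partner half suggests reassembly, and even that is approximate. If unguided editing swamps it, compare wild-type and hyperactive variants before shortening the guide, choosing the best light-to-dark ratio with adequate signal.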